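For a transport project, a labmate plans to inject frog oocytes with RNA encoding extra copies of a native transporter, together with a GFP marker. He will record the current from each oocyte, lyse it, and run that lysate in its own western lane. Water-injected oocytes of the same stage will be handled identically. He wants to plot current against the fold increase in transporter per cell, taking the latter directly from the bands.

Each lane contains one oocyte, and an oocyte is a single cell. His band ratios are therefore already per-cell measurements.

Trouble with per-cell claims arises when a lysate combines many cells that respond differently. In adult female fly fat body, for instance, a driver expresses GFP uniformly while activated AOP accumulates strongly in only a minority of nuclei. A blot of that tissue blends strong and weak cells, and one must stain for the protein to learn what fraction responds. Here, an oocyte that expresses poorly will have its own faint band, paired with its own current. Nothing in the calculation relies on GFP standing in for the transporter.

The ordinary procedure will do:

1. Give every oocyte an identifier that follows it from the recording chamber to the gel, so that current and protein stay paired.

2. Lyse each in the same volume and load the same share of each lysate.

3. Include individual water-injected controls on every gel, and use a dilution series to confirm that control and overexpression bands fall within the linear range.

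4. Subtract background and correct for loading with a total-protein stain.

5. Divide each oocyte's corrected signal by the mean of the controls on that gel. This is its fold increase in total transporter.

6. Plot each current against the matching ratio, keeping healthy low expressers in the data, and repeat with oocytes from other frogs.

There is no reason to add staining to estimate a responding fraction, since any variation between cells will be visible across the lanes. Dividing these ratios by such a fraction would inflate values that are already correct. He should go ahead and report each band ratio as that oocyte's fold increase.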